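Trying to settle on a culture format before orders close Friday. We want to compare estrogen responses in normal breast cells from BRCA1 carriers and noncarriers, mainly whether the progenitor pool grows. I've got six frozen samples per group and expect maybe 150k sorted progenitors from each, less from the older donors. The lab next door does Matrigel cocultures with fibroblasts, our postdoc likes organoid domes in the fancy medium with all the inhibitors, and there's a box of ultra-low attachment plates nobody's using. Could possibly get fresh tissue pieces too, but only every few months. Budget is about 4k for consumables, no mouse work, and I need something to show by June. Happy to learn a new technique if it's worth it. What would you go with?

I'd go with Matrigel without fibroblasts, followed by colony assays on feeders. Fibroblasts in the gel can raise progenitor frequency by themselves and mask estradiol's effect. Help next door makes June realistic. Rich organoid medium can also mask hormone effects, while suspension spheres aggregate and retain ER poorly. Fresh tissue pieces preserve responses best, but arrive too rarely to be more than confirmation.

Seed 50,000 progenitors per 50 µL gel in 96-well plates, since dense cultures can persist without feeders. Establish for seven days in phenol red-free medium with 100 µg/mL pituitary extract, minimal EGF and stripped serum if needed. Then drop the extract and compare vehicle, 10 nM estradiol and estradiol plus 500 nM fulvestrant for seven days. That allows one gel per arm at best, so skip fulvestrant for sparse donors. Run colony assays at the start and end, and report total colony-forming cells per input cell, since frequency alone can hide expansion.

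Pilot on spare noncarrier cells before thawing the twelve. Results vary between labs, so compare with and without fibroblasts, and check survival at lower densities and with or without three days of culture before sorting. Most luminal progenitors have little ER, so save the mature luminal fraction from your sort and test whether adding it back improves the response. Check GREB1, PGR, H19 and ESR1 induction too.

For Friday, order one lot of phenol red-free, growth factor reduced Matrigel, pituitary extract, hormones and colony assay supplies, leaving money for sorting. Process carriers and noncarriers in age-matched pairs, and treat donors as your replicates. Six per group will only reveal fairly large differences.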